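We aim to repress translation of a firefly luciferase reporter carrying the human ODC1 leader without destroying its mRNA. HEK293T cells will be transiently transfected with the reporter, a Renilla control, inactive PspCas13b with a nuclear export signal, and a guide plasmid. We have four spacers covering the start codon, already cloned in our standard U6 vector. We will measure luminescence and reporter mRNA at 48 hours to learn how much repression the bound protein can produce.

**Guide expression.** The primary analysis will use guides recloned into a modified U1 cassette. U6 guides stay mostly nuclear even when Cas13b is exported, so little loaded protein meets the translating mRNA. Repression can then be partial or absent despite a good spacer. U1 guides are capped and exported, which supplies the same protein with guide in the cytoplasm.

**Construction.** Each cassette will contain, from 5′ to 3′:

1. The human U1 snRNA promoter, about 400 bp.
2. Adenosine as the first transcribed nucleotide, because guanosine works less well and pyrimidines scatter the start site.
3. A 30-nucleotide spacer followed by the direct repeat, replacing the entire snRNA body. We will omit stem-loop 4 and the Sm site, since the Sm site triggers nuclear re-import.
4. The native U1 downstream region, about ten nucleotides.
5. The U1 3′ box, which directs end processing, with no polymerase III terminator or polyadenylation signal.

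The protein will keep its export signal and carry no nuclear localisation signal.

**Spacer validation.** We will first confirm knockdown with active PspCas13b, then take working spacers forward with the inactive protein. Cleavage shows that a spacer can find its target but does not guarantee blocking.

**Primary comparison.** Identical spacers will be tested under U1 and U6 in three independent transfections. Repression will be calculated as one minus the targeting firefly/Renilla ratio divided by the non-targeting ratio, using the non-targeting guide from the same promoter. Lower luminescence with unchanged mRNA will be read as translational repression.

**Localisation.** We will perform guide RNA FISH with Cas13b co-expressed. Unbound U1 guides appear unstable, so faint staining without protein would be uninformative.

**Interpretation.** A negative result with U6 alone will not count against a spacer. Support for this design comes mostly from transfected reporters, and export has been visualised only with CasRx, so our paired comparison will establish the benefit here.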